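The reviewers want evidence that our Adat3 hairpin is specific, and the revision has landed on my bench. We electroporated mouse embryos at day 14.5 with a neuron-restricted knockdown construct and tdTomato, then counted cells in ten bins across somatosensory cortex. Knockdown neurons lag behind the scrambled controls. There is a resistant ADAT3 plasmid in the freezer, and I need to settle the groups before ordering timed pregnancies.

ADAT3 works bound to ADAT2, so I need an ADAT2 plasmid too. Unpaired ADAT3 tends to aggregate in vitro, and endogenous ADAT2 may not cover what I add. That explanation is only inferred in neurons, but it means a failed ADAT3-only rescue wouldn't condemn our hairpin. I'll check soluble and total ADAT3 with and without ADAT2.

Besides scrambled, I'll book four knockdown groups: empty vector, ADAT3, ADAT2, and, above all, both together. The cDNAs will share a neuronal promoter. ADAT2 and the pair also go into scrambled brains to expose overexpression effects.

Keeping ADAT2 present, I'll try closely spaced ADAT3 doses around 0.75 µg/µl and keep the lowest that fully restores positioning. I'll collect after four days, before stragglers can catch up, and test each group against both scrambled and knockdown.

If only the pair rescues, and Adat2 knockdown mimics our defect, I have a good answer for the reviewers. Replacing ADAT2 with an inactive version would then show whether catalysis matters.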